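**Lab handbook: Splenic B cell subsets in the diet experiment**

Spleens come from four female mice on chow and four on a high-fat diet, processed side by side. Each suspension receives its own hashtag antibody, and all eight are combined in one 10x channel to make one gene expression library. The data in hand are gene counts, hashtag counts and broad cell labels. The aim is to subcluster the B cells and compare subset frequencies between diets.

When conditions occupy separate libraries, genes such as Cmss1 and Cdk8 can rise across all cell types in one of them and create misleading subclusters. Here all eight mice share one library, so a shift between libraries cannot separate the diets. Use the standard workflow.

1. Assign cells to mice by hashtag, and discard doublets, unassigned cells and poor-quality cells. This gives every retained cell a known donor.

2. Extract the B cells and select variable genes again, because the genes that distinguish B cell subsets differ from those that distinguish lineages.

3. Apply the usual exclusions to limit the influence of cell quality and handling. No additional screen for library-specific genes is needed.

4. Scale, run PCA and cluster without batch integration, since there is only one capture and preparation.

5. Annotate clusters from their markers and tabulate their donors. This shows whether a cluster depends on one animal.

6. Calculate subset frequencies for each mouse and compare the four values per diet, because the animals are the biological replicates.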